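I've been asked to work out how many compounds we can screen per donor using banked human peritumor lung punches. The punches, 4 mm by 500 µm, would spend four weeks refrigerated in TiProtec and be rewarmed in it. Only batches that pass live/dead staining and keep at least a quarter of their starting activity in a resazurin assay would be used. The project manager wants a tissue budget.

My budget depends on how many batches pass, so I have to settle the formulation first. In these punches, after four cold weeks and rewarming in the storage solution, TiProtec's iron chelators lower activity measured with Alamar Blue, the resazurin assay. I should expect about half of fresh activity without them and about a tenth with them. Our cutoff lies between those values, so complete solution could leave me with a bank that stains well and fails entry.

I'll specify an overnight rest in culture medium, a baseline reading, and storage at 4 °C in 500 µL chelator-free TiProtec with 1% penicillin/streptomycin, without changes. After 3 h at 37 °C in that solution, three punches per batch will be assayed individually, with blank-corrected readings divided by baseline.

For a passing batch, the compound count is the punches left after quality checks and controls, divided by doses times replicates. I'll budget on that basis and order the solution without either deferoxamine or LK 614.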